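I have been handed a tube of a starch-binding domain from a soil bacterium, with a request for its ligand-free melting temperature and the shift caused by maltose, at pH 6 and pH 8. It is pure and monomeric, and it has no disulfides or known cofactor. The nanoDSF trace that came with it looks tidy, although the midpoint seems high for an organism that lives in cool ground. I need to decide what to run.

My first thought is leftover sugar, but that is only one candidate. I am also tempted to dismiss metal because this isn't a metalloprotein. That would be poor reasoning. Surface histidines, carboxylates and the amino terminus can pick up zinc from reagents and hold it through a column. If it favors the folded state, melting the stock again will just reproduce an inflated number. I don't know how likely that is, so I need a direct comparison of untreated and chelated material.

I will set half the protein aside untouched. I will wash Chelex and equilibrate it in each assay buffer until the pH stops drifting, since it starts out alkaline. Protein, buffer and maltose will each get their own tube, with about 50 mg of resin per mL and an hour of gentle mixing. I must include the maltose, because even a trace impurity in millimolar sugar can supply micromolar metal.

After removing the resin, I will work in metal-free plastic and recheck pH and protein concentration. Then I will melt treated and untreated protein, with and without maltose, in triplicate at one concentration and ramp rate. Each pH needs the full set, as histidine binds metal better above about 6.5.

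The treatment effect is Tm(untreated) − Tm(treated). The maltose shift is Tm(treated, with maltose) − Tm(treated, alone).

If the treatment effect clearly exceeds scatter, I will check that about 1 mM EDTA gives a similar Tm, that more Chelex lowers it no further, and that one equivalent of zinc raises it again. That last test helps separate stripping from damage, and ICP-MS could identify the metal. If neither resin nor EDTA moves Tm, exchangeable metal is unlikely to matter.

I will report the treated baseline with its preparation and label the old trace "as purified". Chelation leaves bound sugar in place, so that remains a separate question.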